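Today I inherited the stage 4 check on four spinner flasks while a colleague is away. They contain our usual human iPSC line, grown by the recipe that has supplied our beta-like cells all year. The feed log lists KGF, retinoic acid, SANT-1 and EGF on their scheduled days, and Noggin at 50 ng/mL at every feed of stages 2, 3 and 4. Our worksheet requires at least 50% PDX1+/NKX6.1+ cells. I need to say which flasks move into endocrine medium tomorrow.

The standard check is to count PDX1+/NKX6.1+ cells, and its weakness is that it cannot see an intestinal program inside those cells. That matters when progenitors are made without BMP inhibition. A flask can then show plenty of double-positives and few early endocrine cells, yet produce almost no beta-like cells. With such a recipe I would measure CDX2 within the double-positive gate.

Our log, though, shows Noggin at every feed across all three stages, so BMP inhibition was sustained. Nobody has replaced it with a short early dose of LDN193189, which can give attractive markers without the same endocrine benefit. The line and recipe are also the ones we already know to be productive. I have no reason to expand the panel, and I'll follow the worksheet.

1. I'll take a well-mixed sample from each spinner, dissociate the aggregates to single cells, and count the viable cells.
2. I'll apply a fixable viability dye, then fix, permeabilize and stain for PDX1 and NKX6.1. Our stored definitive endoderm will be the negative control, and I'll prepare single-stain controls for compensation.
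3. On the cytometer, I'll exclude debris, doublets and dead cells. I'll set the quadrants on the negative control and keep them the same for all four samples.
4. For each flask, I'll divide double-positive events by live single-cell events. Multiplying that fraction by the flask's total viable cell count gives its progenitor number.
5. I'll pass every flask that meets our 50% requirement and hold back any that misses it. That figure is our own working criterion for this line.
6. Tomorrow I'll move the passing flasks into endocrine medium and book the customary C-peptide/NKX6.1 stain for the end of the run.

I'll leave the plots, counts and decisions in the batch record for my colleague.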